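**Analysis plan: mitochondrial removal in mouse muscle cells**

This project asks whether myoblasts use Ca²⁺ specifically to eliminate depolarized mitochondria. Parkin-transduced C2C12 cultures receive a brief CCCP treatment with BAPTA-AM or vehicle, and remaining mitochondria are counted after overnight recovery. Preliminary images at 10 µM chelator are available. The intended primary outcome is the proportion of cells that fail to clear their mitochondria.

**Dose eligibility.** The primary comparison will use only concentrations that preserve general autophagic flux. BAPTA-AM can suppress this shared pathway at 10 µM, so directly comparing the preliminary images could overstate a selective requirement.

**Qualifying assay.** Myoblasts will receive 0, 2.5, 5 or 10 µM chelator under the imaging protocol's loading conditions, with and without CCCP. Paired cultures will receive solvent or 200 nM bafilomycin A1 for 2 h. Flux will be the loading-normalized LC3-II signal with bafilomycin minus that without. Each dose will be compared with vehicle using a confidence interval and a margin fixed beforehand, because nonsignificance alone cannot demonstrate preserved flux. Our candidate, 5 µM, rests on limited evidence from human RPE1 cells and may not transfer.

**Primary analysis.** At eligible doses, blinded observers will score the percentage of cells with more than five mitochondria. Independent experiments will serve as replicates.

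**Interpretation.** Increased retention with preserved flux will support a selective role, pending genetic confirmation. Retention confined to ineligible doses will be reported as leaving specificity unresolved.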